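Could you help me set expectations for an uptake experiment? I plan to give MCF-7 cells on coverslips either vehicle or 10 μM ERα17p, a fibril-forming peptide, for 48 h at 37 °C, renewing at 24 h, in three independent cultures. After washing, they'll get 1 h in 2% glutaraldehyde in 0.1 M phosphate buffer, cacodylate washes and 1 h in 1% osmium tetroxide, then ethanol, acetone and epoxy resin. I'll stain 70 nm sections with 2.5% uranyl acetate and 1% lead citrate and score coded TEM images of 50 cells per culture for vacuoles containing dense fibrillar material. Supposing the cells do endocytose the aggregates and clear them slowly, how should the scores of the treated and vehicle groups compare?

I start with where the peptide would end up. Aggregates that are endocytosed and cleared slowly should accumulate in endosomes and lysosomes over 48 h. Glutaraldehyde should hold them in place, and osmium, uranyl and lead should make them visible.

Could processing create something similar? Phosphate and residual glutaraldehyde can give deposits with osmium, but the cacodylate washes limit that. Lead and uranyl precipitates usually form grains or needles on the section, ignoring membrane boundaries. To erase the difference, these would have to mimic fibrils inside vacuoles in many cells of both groups, which I think unlikely.

I also expect some ordinary lysosomes with dense contents or membrane whorls. Those could produce occasional positives, but whorls are lamellar, and the vehicle group measures that background. A 70 nm section samples little of each cell, so I would miss some loaded vacuoles, lowering the score without reversing the comparison.

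I therefore expect clearly higher scores in the treated cultures, both in positive cell profiles and in fibril-containing vacuoles per profile, with vehicle scores low or near zero. That would be consistent with uptake and retention, although identifying the fibrils specifically as ERα17p would require labelling.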